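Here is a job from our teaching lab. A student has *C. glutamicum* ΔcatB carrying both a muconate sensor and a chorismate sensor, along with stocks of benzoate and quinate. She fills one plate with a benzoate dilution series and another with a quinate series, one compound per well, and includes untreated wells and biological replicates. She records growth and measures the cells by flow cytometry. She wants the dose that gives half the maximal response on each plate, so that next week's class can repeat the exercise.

When would we worry about these two compounds? We would worry when the same cells consume both. Quinate cannot become muconate in this strain, but even a small amount can amplify the response to benzoate, through an effect that needs the enzyme QsuB. With mixed feeds, we would have to compare neither, each alone, and both.

Now look at her plates. Every well receives at most one precursor, and next week's wells will too. The cells responding to benzoate have no added quinate to influence them. She has no need for mixture controls or a deletion strain, and the ordinary analysis is right.

She should take the mean fluorescence per cell in the relevant channel, subtract the untreated value, and plot the difference against dose. Then she fits a dose-response curve, checks that it reaches a plateau, and reads off the concentration halfway up, using her replicates to estimate uncertainty. As always, she checks growth, since benzoate above roughly 1 mM can depress both density and signal. Then she can hand the two doses to the class.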